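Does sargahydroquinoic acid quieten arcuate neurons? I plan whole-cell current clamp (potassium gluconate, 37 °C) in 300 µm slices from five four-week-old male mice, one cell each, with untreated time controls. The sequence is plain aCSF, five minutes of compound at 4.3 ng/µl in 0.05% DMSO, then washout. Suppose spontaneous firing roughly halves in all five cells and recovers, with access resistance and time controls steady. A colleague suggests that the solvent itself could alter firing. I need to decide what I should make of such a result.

At about 427 g/mol, the compound is applied at roughly 10 µM, alongside about 7 mM DMSO. If the conclusion proved wrong despite clean controls, the likeliest blind spot would be the solution change, because DMSO arrives and leaves with the compound and the untreated cells never see it. A solvent effect would therefore also reverse on washout.

To explain the result, however, DMSO would have to halve firing within five minutes in every cell. At 0.05% it adds only about 7 mOsm, roughly 2%, and crosses membranes readily, so little osmotic stress persists. Subtle effects on excitability are possible, but this is below the 0.1% routinely tolerated in slice recordings, and such a large, consistent response is unlikely. Whole-cell rundown is a poorer explanation still, since firing recovers while access resistance and time controls hold steady.

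The result would reasonably show that sargahydroquinoic acid at about 10 µM reversibly reduces spontaneous firing in the sampled arcuate neurons, without distinguishing direct from synaptic action. Including 0.05% DMSO in the baseline and washout solutions would cheaply close the formal gap, and the inhibition should persist.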